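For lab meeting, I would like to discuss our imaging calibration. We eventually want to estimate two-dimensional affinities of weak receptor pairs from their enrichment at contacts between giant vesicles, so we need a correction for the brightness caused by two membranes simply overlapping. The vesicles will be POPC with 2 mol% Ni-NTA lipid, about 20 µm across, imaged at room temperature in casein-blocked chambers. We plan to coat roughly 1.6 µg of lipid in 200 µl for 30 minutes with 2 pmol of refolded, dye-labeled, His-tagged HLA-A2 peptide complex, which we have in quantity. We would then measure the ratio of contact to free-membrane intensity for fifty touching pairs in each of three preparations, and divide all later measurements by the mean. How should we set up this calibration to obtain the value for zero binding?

Two overlapping membranes should give a ratio near two, with departures caused by optics and geometry. Your calibration measures that baseline only if HLA-A2 is neither enriched nor excluded at contacts.

Its density matters here. At 760 g/mol, 1.6 µg of lipid is about 2.1 nmol, or 1.05 nmol in the outer leaflet. That gives 1.05 × 10⁻⁹ × 6 × 10²³ × 0.68 nm² ≈ 4.3 × 10⁸ µm². Your 2 pmol is 1.2 × 10¹² molecules, so complete capture would give 1.2 × 10¹² / (4.3 × 10⁸) ≈ 2,800 per µm².

Nickel sites are not limiting, since 2% of 1.05 nmol is 21 pmol. Casein should limit sticking to the chamber, but does not rule out attraction between vesicles. Nor does HLA-A2's lack of an intended partner. At this density, even very weak self-association, dye-mediated sticking or partly unfolded protein could enrich it at contacts. Conversely, closely adhering bilayers could squeeze it out.

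Neither effect is established for your preparation, but either would recur in all three preparations, and averaging more pairs would only make the biased value more precise. Dividing by it would distort the weakest affinities most. Diluting the protein might expose self-association, but would not reliably reveal exclusion.

A trace fluorescent lipid avoids that assumption, because it reports the amount of membrane at the very contact being measured and should remain evenly distributed in fluid POPC.

I would therefore include a spectrally separate lipid dye in all vesicles and divide each contact's protein ratio by its lipid ratio, taking one as zero enrichment. Keep HLA-A2 as a test of that baseline. I am confident the lipid ratio will be near two, but unsure whether HLA-A2 will match it. Check single-label vesicles for bleed-through, and compare membrane segments of similar orientation to limit polarization effects.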